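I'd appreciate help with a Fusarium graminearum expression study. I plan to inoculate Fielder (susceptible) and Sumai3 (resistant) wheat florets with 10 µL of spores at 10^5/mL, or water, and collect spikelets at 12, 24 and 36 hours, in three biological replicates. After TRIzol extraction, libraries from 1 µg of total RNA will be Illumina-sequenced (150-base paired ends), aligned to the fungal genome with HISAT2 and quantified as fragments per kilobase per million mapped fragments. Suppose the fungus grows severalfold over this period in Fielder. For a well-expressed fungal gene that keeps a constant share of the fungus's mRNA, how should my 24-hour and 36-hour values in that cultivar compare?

The detail that matters is the denominator. Most of your RNA will be wheat, and the fungal fraction will rise as the infection grows, so normalising to all sequenced fragments would make a steady fungal gene look induced. You are aligning to the fungal genome, however, so "per million mapped" means per million fungal fragments. If fungal RNA rises fourfold, the gene's count and the mapped total both rise about fourfold, and the increase cancels.

Could the mixture distort that ratio in other ways? Wheat reads would have to make up a substantial part of the mapped total, which is unlikely with 150-base pairs from such distant organisms, and your water controls will reveal any background. Library biases related to transcript length or GC content apply to the same gene at both times, so they largely cancel too. Lower fungal depth at 24 hours mainly costs precision. As a rough illustration, 30 million pairs with 0.5% fungal content give 150,000 fungal fragments, and a gene contributing one in a thousand would have 150 counts, with about 8% counting noise. That is adequate for a well-expressed gene.

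Your 24-hour and 36-hour values in Fielder should therefore be about the same, with a ratio near 1 within replicate variation. Raw counts will be severalfold higher at 36 hours for equal sequencing depth, and the 24-hour estimate will be somewhat noisier.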